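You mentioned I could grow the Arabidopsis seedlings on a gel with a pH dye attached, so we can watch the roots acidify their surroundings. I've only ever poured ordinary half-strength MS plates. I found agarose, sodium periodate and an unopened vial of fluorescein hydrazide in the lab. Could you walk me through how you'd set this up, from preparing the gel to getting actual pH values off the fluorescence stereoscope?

I'd oxidize the agarose, couple the dye and grow the roots on a thin layer of it. Start small, because agarose has few sites that periodate can attack and labeling will be light.

Stir 1 g powder in 50 mL of 10 mM periodate for an hour at room temperature in the dark. Wash thoroughly on a filter, resuspend in 0.1 M acetate at pH 5.5, and add 2 mg dye dissolved in DMSO. Rock overnight under foil.

Aqueous washing can leave free dye that distorts pH maps. Rinse with water then acetone, dissolve in 130 mL DMSO, precipitate with acetone and soak in acetone overnight. Repeat the rinses and air-dry for two days in the dark. Try a portion first, since acetone may strip some hydrazide-linked dye. Bleach a small spot in a test gel, ideally on a confocal. Recovery within ten minutes means mobile dye remains.

Melt it briefly at 1% in sterile half-strength MS at pH 6, omitting MES, which masks acidification. Don't autoclave it. Pour 2 mm layers, transfer five-day-old seedlings from ordinary plates, and image over the next few hours, since the linkage slowly hydrolyzes and growth lights bleach fluorescein.

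For calibration, equilibrate identical slabs in medium with 20 mM MES or MOPS at half-unit steps from pH 5 to 7.5. Image everything through the GFP filter with fixed exposure and zoom. Subtract background, divide by an image of uniform pH 6 gel, and fit a sigmoid to convert intensity to pH. Measure beside the root to avoid autofluorescence, and distrust values below about 5.

If the gel is too dim, use about 0.1 mg/mL FITC-dextran in plain agarose, calibrating with dextran in the buffers too.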